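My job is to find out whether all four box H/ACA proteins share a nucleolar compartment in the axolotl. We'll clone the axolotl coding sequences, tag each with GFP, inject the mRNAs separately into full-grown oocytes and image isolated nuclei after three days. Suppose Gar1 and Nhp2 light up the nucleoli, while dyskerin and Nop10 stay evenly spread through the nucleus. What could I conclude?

A mismatch between foreign proteins and host partners would be the usual objection, but these are the animal's own sequences.

What concerns me more is that the label arrives long after the structure was assembled. An experiment like that reports which components can still get in. Parts that come and go acquire label, whereas parts locked in during construction may never be replaced, and so appear to be missing.

The axolotl's nucleoli will have been in place long before my injection, and dyskerin and Nop10 belong to the core of the complex. I could therefore undercount the residents and announce that Gar1 and Nhp2 live apart from their partners. Their bright signals wouldn't validate the two negatives, since each subunit has its own opportunity to enter.

This very split occurs in full-grown Xenopus oocytes, probably because core sites are occupied and exchange slowly, and tagged dyskerin does accumulate in Xenopus embryos. For axolotl it is only a suspicion. I could conclude that the two fusions don't detectably join existing nucleoli, but nothing about where the native proteins live.

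To go further, I'll confirm by blot that both fusions are intact, then inject the same mRNAs into fertilised eggs, with Gar1 as a control. I'll titrate to the lowest visible dose and image once nucleoli have formed. If late arrival is the trouble, nucleolar intensity should then exceed nucleoplasmic intensity. I'll start with dyskerin, because embryo success for Nop10 isn't established even in Xenopus.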